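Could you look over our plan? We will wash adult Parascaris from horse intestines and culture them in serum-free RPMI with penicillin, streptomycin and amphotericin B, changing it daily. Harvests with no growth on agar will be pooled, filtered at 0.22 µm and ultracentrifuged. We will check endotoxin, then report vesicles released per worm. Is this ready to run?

Most people would ask about serum vesicles, but your medium has no serum. I'm more concerned that "clean" rests on tests that each recognise only certain bacteria, so that other kinds register as nothing. Genome annotators meet this when software built for dispersed repeats and short repeating units skips long tandem arrays, yet returns a believable total.

Your unseen class could be mycoplasma, which generally escapes routine agar and makes no endotoxin. In Ascaris cultures it can persist through washing and your three drugs, cross the filter and join the vesicles. I suspect the same in horse worms, which would overstate their output.

Before starting, trial ciprofloxacin at 10 µg/mL in every wash and 5 µg/mL at every medium change. As these are Ascaris doses, compare treated and untreated cultures for mycoplasma, motility and vesicle activity. Run a mycoplasma PCR on each day's harvest, and pool only those negative by both PCR and plating.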